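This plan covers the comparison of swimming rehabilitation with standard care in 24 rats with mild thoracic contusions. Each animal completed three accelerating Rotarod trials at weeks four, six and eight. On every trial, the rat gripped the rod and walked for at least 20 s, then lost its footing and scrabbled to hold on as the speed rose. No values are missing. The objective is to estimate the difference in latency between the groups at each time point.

All recorded latencies will be averaged per rat and session and entered into a mixed model with group, week, their interaction and a random intercept for rat. Group differences will be reported with 95% confidence intervals.

Separate coding of effort matters when injured rats decline to grip or jump off, because scoring those trials as zero confuses refusal with inability. Here, every animal gripped, walked and resisted falling on every trial. Each latency therefore reflects a real attempt, and no recoding or additional analysis for refusal is required.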